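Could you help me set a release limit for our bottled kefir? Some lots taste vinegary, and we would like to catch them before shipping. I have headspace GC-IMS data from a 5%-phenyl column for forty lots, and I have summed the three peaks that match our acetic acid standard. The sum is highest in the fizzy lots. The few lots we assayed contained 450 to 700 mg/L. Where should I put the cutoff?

Establish what that sum measures before setting a cutoff. Fizz suggests yeast activity, and ethyl acetate plus diacetyl can reproduce three acetic acid peaks. The acid may give nothing at your concentrations, so your limit could reject aromatic lots and pass vinegary ones.

Begin with individual standards of the acid, ethyl acetate, diacetyl and ethanol. Some laboratories get clean separation and others do not, so you need your own map.

Next comes the decisive check. Run a similar cultured milk with little yeast and at least 700 mg/L assayed acid, or spike a low-signal lot to that level at unchanged pH. If the peaks do not respond, base your limit on the acid assay and tasting. Tentatively rename only peaks matching the aroma standards, document the overlap, and seek GC-MS confirmation.

If they respond but diacetyl overlaps, try a polar column or about 120 °C in the drift tube, if it is rated for that. Heating may not improve sensitivity. Verify separation from both aromas in an ethanol-rich lot before calibrating.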